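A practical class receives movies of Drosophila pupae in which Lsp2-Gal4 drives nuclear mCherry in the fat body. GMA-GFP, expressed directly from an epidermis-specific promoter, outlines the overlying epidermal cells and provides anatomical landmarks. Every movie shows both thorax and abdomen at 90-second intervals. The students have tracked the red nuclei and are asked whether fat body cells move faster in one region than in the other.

**1. When does an actin marker distort fat body speeds?**

The risk arises when those cells express it. Under Lsp2-Gal4, Utrophin-GFP and GMA-GFP both affect speed, even though GMA-GFP images look fine, so LifeAct-GFP is preferred.

**2. Does that apply to these pupae?**

It does not. GMA-GFP is confined to the epidermis and cannot bind actin inside the tracked cells.

**3. How should the class proceed?**

They should use the existing tracks, calculate path length over duration, average by region within each pupa, and make a paired comparison across pupae.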